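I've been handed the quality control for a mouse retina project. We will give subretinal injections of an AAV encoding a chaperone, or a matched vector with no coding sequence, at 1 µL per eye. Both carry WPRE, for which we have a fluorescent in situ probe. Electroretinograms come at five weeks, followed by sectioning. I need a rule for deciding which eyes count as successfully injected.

A brightness cutoff would be easy, but it assumes that both groups turn a given input into the same amount of signal. Living cells do that conversion, and the experimental variable can interfere with it. I remember a binding assay in which a drug that ought to displace a tracer raises the signal instead, possibly because the cells put more receptors on their surface.

For me, the intervening step is RNA handling, and the likely error is downward. In rat nigra, null transcripts appear as weak puncta while coding ones fill the cell, probably owing to nuclear retention or faster turnover. Even a larger null dose can look smaller. I don't know that retina behaves this way, but if so, I would reject good control eyes.

My rule will use the fraction of retina spanned by labeled cells across serial sections, however faint they are. I'll set detection on pilot and uninjected eyes so that solitary puncta count, and flag absent or misplaced labeling. I'll also compare vector DNA in a few retinas taken early. Equal DNA alongside dim, dotted controls would support my suspicion. Meanwhile, I'll compare brightness only among eyes given the same construct.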